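Counting malaria cysts in mosquito guts is meant to predict how many insects will become infectious. In hot conditions, however, many established infections never reach the salivary glands, possibly because cysts are cleared or don't burst. The count then runs far too high.

Blotting one subunit, MT-CO2, is meant to reveal the health of respiratory complex IV. In cells with faulty mitochondrial ribosomes, that band can stay normal while enzyme activity drops, possibly because the subunit is long-lived.

Both assays confirm one requirement and leave the remaining ones untested.

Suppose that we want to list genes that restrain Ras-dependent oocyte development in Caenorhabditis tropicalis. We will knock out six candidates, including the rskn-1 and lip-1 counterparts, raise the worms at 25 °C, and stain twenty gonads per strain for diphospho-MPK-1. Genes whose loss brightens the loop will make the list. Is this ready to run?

Here too, an intermediate decides the verdict.

| Case | Observed | Still required |
|---|---|---|
| Mosquito | Gut cysts | Gland invasion |
| Complex IV | One subunit | Working enzyme |
| Gonad | Phosphorylated kinase | Response in the right region |

The list may therefore contain false inhibitors. C. elegans adds something the analogies cannot predict: even the direction can be wrong. There, rskn-1 loss brightens the loop, yet suppresses activated Ras and enhances weak mpk-1. Loop signal alone doesn't establish a gain of function, so check in the new species:

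- Score early pachytene separately, since precocious activation there is linked to Ras-driven small oocytes.
- Measure oocytes in sensitized strains at 20 and 25 °C. Losing a true inhibitor should enhance activated let-60 and suppress weak mpk-1.
- Assume no direction for lip-1, on which laboratories disagree. Test the region and output you need.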